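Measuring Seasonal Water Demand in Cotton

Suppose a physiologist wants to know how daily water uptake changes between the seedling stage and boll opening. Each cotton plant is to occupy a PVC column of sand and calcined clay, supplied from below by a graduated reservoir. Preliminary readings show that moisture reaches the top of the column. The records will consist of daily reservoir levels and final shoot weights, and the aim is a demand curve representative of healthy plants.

A reservoir measures the uptake of a sick plant as faithfully as that of a healthy one. Two precautions therefore matter more than precision in reading it.

**Every rooting pipe should have a polyethylene lining.** Omitting it seems reasonable when roots are not collected, yet soybean grown this way can be stunted and root shallowly. The evidence is confined to one soybean system and the cause is unresolved, so cotton may differ. Only a replicated comparison of shoot mass and rooting depth, with and without linings, justifies leaving them out. Border plants need them also, as small borders shade poorly.

**The chosen clay must support plants to maturity.** Some products wick adequately but produce necrotic foliage and often early death. Grow a preliminary crop to find out.

To assemble a column, mix granitic sand (60% by volume) with the tested clay (40%). Place this over 5 cm of inlet gravel in a capped pipe 10 cm in diameter and 40–60 cm high, fitted with a sight tube and reservoir-fed float valve. Cover the bed with 36-µm nylon mesh and join a 50-cm pipe above. Insert the lining with its base open, then tap in mix so that it rests on the mesh.

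Fix the water table 2 cm below the mesh, drench from above, and let moisture stabilize for about four days. Sow and cap the column, replacing the cap with 1 cm of gravel at emergence.

Uptake equals the fall in reservoir level multiplied by its cross-sectional area, so a 2-cm fall over 100 cm² represents 200 mL. Disregard about four days following any water table change. Moisture profiles should remain steady, and losses should be negligible after shoot removal.

Finally, examine rooting depth in several columns. Where plants are stunted, review the lining and clay before checking for a dry surface, which a shorter column may remedy.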